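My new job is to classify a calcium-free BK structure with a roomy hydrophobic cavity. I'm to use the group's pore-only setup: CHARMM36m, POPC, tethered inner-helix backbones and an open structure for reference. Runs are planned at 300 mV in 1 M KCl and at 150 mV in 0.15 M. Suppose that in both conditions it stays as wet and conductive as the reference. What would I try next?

I might blame a strong field for pulling water in, but getting the same answer at half the voltage would argue against that. What both conditions share is that I'm holding still the very parts whose behaviour I want to judge. If a change of state needs those parts to move, I have ruled it out before starting.

BK's inner helices have to creep together and turn their hydrophobic faces inward before the cavity dries. My tethers prevent this, even with mobile side chains, so I'd be classifying a pore as open after propping it open myself.

The restraints must therefore come off before production. For both structures, I'll allow 50 ns restrained, then at least 200 ns entirely free without voltage, until water counts and helix distances flatten. Five unrestrained 1 µs replicas at 300 mV will follow. I'll call the relaxed state non-conducting if hydration and current both fall far below the reference, even if twenty or so waters remain.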